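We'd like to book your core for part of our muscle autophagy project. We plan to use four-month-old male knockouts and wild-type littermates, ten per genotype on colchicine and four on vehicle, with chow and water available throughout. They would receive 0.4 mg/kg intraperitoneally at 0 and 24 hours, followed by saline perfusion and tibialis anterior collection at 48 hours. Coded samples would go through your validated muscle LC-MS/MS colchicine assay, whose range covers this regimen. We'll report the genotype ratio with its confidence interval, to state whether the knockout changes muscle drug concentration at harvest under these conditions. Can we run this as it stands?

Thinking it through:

The claim is limited to whether muscle colchicine concentration differs between genotypes at harvest, so the issue is whether anything could create or hide that difference artificially.

Residual blood could contribute drug, but saline perfusion makes that small. An endogenous compound in knockout muscle could mimic the analyte, but LC-MS/MS is selective, and vehicle animals of each genotype would expose such interference. Altered tissue composition could affect recovery or ionization, although a validated muscle assay with its usual internal standard should largely handle this. Littermates of one age and sex, free feeding and coded samples address the main remaining sources of bias.

A real difference could be missed if the drug had fallen below quantification 24 hours after the last dose. Colchicine persists in tissue through tubulin binding, however, and the assay range is stated to cover this regimen. Variation in intraperitoneal delivery could blur a modest effect, but ten animals per genotype is reasonable, and the confidence interval will show how large a difference remains compatible with the data.

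The knockout might alter tubulin abundance, efflux or systemic clearance. Any of these would produce a true change in total muscle concentration, which is the quantity being reported. Likewise, equal concentrations at harvest could coexist with different earlier exposure or different degrees of autophagy blockade, but the proposed statement claims neither. The dose and two-day schedule are conventional for mouse muscle flux work, and nothing given suggests unusual toxicity.

Yes, this can run as it stands. The design is very likely to give an interpretable genotype ratio and confidence interval for the stated question.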